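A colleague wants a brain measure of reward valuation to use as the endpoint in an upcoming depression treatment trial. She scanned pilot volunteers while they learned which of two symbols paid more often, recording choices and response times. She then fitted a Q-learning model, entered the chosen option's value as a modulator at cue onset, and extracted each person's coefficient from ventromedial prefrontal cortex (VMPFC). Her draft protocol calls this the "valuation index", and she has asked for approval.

The index cannot yet carry that name. As chosen value rises, people grow surer that they chose correctly, and VMPFC activity also follows that confidence. Her model credits the shared variation to value, so a treatment that changed only confidence could appear to restore valuation. Accuracy and response times cannot repair this, because confidence can shift while performance stays level.

She should repeat the pilot with these changes:

1. After every choice, before feedback, have volunteers rate the probability that they picked the better symbol, from 50% to 100%.
2. Confirm that the learning model reproduces their learning curves, since poor value estimates would favour the ratings unfairly.
3. Z-score confidence and chosen value within participant and run. Enter both as cue modulators in one general linear model, with serial orthogonalisation off.
4. In an independent VMPFC mask, test each coefficient against zero and compare them with a paired t-test.

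I would support a valuation endpoint only if chosen value survives. Failure would leave the label unsupported, although it would not prove that VMPFC lacks value signals.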